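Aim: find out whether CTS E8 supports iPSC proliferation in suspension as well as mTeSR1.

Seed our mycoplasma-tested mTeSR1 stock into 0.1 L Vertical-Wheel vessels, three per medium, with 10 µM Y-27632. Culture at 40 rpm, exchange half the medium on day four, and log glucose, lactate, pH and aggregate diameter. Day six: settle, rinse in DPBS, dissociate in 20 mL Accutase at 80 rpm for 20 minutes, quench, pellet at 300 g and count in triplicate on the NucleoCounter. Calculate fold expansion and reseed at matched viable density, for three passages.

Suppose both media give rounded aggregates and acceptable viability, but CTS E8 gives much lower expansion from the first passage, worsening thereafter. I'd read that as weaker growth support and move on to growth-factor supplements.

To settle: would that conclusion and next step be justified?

Fold expansion here combines survival after seeding, proliferation and recovery through harvest. Growth-factor supplements would be a sensible response only if the shortfall arises during culture and reflects something the medium lacks.

Mycoplasma is an unlikely explanation given the tested stock, and rounded aggregates argue against failed aggregation. Feeding is sparse, so acidification or FGF2 decay could limit growth, but the schedule is shared and the metabolic logs should expose the former. The abrupt switch from mTeSR1 does disadvantage E8, since only those cells face a new medium and suspension together. However, a simple adaptation lag should ease over successive passages, whereas this deficit deepens.

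The harvest deserves closer attention. mTeSR1 contains abundant albumin, which protects cells against mechanical damage and reduces their sticking to plastic, while E8 has very little protein. Cells grown in E8 may tolerate twenty minutes of stirred Accutase less well, and if each arm is quenched in its own medium, they also have less protection during pelleting and resuspension. Cells that disintegrate, remain in clumps or leave with the supernatant are missed by the final count, so the recovered population can show acceptable viability despite heavy losses. Reseeding injured survivors could then worsen each subsequent passage. Aggregate diameter and lactate offer clues, but diameter does not give aggregate number, and lactate production per cell may differ between media.

The proposed reading therefore carries a real risk of mistaking poor recovery for poor proliferation, although weaker growth remains quite plausible. Before testing supplements, add one check: take a well-mixed sample of intact aggregates on day six, count nuclei after direct lysis on the NucleoCounter, and compare the implied vessel total with the harvested yield in each medium, starting at the first passage. A gap that appears mainly after dissociation would point to the harvest. A gap already present beforehand, with similar recovery in both arms, would support weaker growth under this regime with fair confidence and justify trying supplements.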